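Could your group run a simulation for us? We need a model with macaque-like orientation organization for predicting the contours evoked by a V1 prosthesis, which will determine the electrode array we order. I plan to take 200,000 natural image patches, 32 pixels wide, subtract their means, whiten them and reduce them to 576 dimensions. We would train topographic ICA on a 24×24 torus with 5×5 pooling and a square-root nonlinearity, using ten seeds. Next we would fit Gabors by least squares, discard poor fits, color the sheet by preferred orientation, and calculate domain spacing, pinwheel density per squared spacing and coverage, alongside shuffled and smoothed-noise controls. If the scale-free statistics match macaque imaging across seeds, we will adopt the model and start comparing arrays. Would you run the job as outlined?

Predicting an evoked contour requires knowing both which orientations an electrode recruits and where the recruited receptive fields lie in visual space. The proposed acceptance test therefore has to be weighed against both requirements.

The training recipe itself raises little concern. Two hundred thousand patches are reasonable for 576 components, dimension reduction removes the noisiest frequencies, and the torus avoids edge effects. The small sheet will hold few orientation domains, making pinwheel counts coarse, especially after poor fits are discarded, but variation across ten seeds should expose much of that imprecision. Suitably filtered noise can also give a pinwheel density near the macaque value, which the smoothed-noise control should help reveal.

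The larger problem enters when each fitted Gabor is reduced to an orientation color. Topographic ICA places filters together when their response energies are correlated, so position, orientation and spatial frequency all compete for the same two sheet dimensions. Nothing enforces a single continuous map of visual space, and a torus cannot map smoothly and one-to-one onto a flat image patch. Receptive field positions may be locally similar yet fold, jump or repeat across the sheet. In macaque V1, orientation domains sit within an orderly retinotopic map, and that map largely determines where phosphenes appear. Every planned orientation statistic could therefore match, and beat both controls, while a simulated row of electrodes produced a scattered contour where real cortex would produce a continuous one. Rescaling domain spacing to millimeters would not fix this, and the array comparison could favor the wrong pitch or extent.

The job is worth running with one change to the adoption rule: use the Gabor centers already being fitted to require orderly retinotopy, with macaque-like position shift and scatter per orientation cycle, relative to receptive field size, across an array-sized region. Failure on that test seems more likely than not, and in that case the model should not guide the order.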